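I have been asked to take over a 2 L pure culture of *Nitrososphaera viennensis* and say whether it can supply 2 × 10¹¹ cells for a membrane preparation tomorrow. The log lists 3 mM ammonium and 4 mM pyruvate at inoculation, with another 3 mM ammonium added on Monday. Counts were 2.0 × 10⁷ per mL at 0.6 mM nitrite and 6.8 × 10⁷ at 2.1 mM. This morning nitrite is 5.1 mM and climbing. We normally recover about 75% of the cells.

I want to convert nitrite to cells, so I need to know whether the early yield still holds. It can fail when ammonium is topped up and pyruvate is left behind. Pyruvate is spent removing the peroxide these cells make, and once it runs short they can stop dividing while still producing nitrite. The working rule is at least one mole for every two moles of ammonium, counting all additions.

This vessel has received 3 + 3 = 6 mM ammonium, which calls for 3 mM pyruvate. It got 4 mM, so Monday's addition was already covered. The ordinary conversion is appropriate, and the medium needs no change.

Between the two counts, the culture gained 4.8 × 10⁷ cells per mL over 1.5 mM nitrite, or 3.2 × 10⁷ per mM. Another 3.0 mM has formed since, bringing the density to about 1.6 × 10⁸ per mL. Two liters therefore hold roughly 3.3 × 10¹¹ cells, of which I should recover 2.5 × 10¹¹.

That covers the preparation. I will book the centrifuge for tomorrow.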